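A pollen analyst would naturally assume that each round, stained particle is a viable grain. I read that some genotypes also carry small stained blobs, probably expelled cytoplasm, which get counted too. Viability comes out high on slide after slide, so replication offers no protection.

My other reading concerned gels. Droplets of matrix stranded inside pores are taken for walls by the sizing program, which makes the pores seem narrow, however accurately the edges are traced. In both cases, looking like the target is enough to be measured as the target.

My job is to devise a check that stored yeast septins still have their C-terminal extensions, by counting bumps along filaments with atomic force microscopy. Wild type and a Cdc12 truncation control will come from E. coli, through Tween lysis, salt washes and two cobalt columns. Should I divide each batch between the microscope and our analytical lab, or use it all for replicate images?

My bumps would qualify on looks as well. The extension is my grain or wall, and host lipid may be my blob or droplet, since septins apparently carry it through all these steps as evenly spaced clusters. A batch with less lipid could then be discarded as degraded. More images would only make that error more precise, and I have no validated size cutoff to rescue me as in pollen.

I'll divide the batches. A bare truncation control can't show that bumps are protein, because removing an extension also removes whatever it holds. Each construct and a buffer blank will get a chloroform and methanol extraction, then chromatography for phospholipids and detergent. To get phospholipid per complex, I'll measure phosphorus in the washed organic phase, since bound nucleotide inflates the total. Until chemistry confirms their identity, any fusing, extension-dependent bumps go down as "putative co-purified lipid clusters."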